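**Handout: Pooling fitted measurements**

Seeing very different expansion dates for neighbouring populations, one might quickly infer different histories. But a genetic model that admits only one expansion can latch onto either of two peaks in the DNA differences. Populations with the same past then appear to disagree.

A free energy profile can also acquire false detail. When its noise level is locked at sampling error, the fit becomes less smooth to account for discrepancies it may not call noise. Both manufacture variation because part of the model is too rigid.

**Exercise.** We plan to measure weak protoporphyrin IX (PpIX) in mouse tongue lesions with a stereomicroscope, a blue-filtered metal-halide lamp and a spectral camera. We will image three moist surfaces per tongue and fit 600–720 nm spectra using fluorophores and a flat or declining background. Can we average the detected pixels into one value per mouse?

**Solution.** The rigid part is the background's slope, and PpIX amplitudes correspond to the dates and the curve. In lamp-lit surgical microscopes, reflected leakage beats autofluorescence in some pixels, making their backgrounds rise. This stereomicroscope may behave similarly. If it does, reflective patches will have wider uncertainties and probably read low or drop out. Averages would then partly reflect the lighting.

Check untreated tongues, including glints, for rising spectra. Freeing the noise helps the energy profile, but here the missing shape needs restoring. Fit each pixel with a straight background of either slope, and confirm that blank residuals lack structure. Mark detection wherever PpIX exceeds its own 99.99% confidence half-width. Then average the refitted amplitudes over the whole lesion, so that faint pixels still count, and report the detected fraction separately.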